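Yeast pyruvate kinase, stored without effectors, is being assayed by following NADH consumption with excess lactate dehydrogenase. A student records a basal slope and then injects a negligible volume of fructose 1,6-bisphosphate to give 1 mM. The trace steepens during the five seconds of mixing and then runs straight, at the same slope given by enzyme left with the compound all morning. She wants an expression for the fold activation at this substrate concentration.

Suppose an activator moves the rate from v₀ to v∞ with a first-order rate constant k. At time t after addition,

v(t) = v∞ − (v∞ − v₀)exp(−kt).

Product accumulates as the integral of this rate, so an assay of length T yields

P(T) = v∞T − (v∞ − v₀)[1 − exp(−kT)]/k.

The second term is the product missed while activation develops. It matters when 1/k is comparable to the assay length or longer. That appears to be so for putrescine acting on Trypanosoma brucei S-adenosylmethionine decarboxylase, where both arms are therefore warmed for about two hours before substrate is added.

Here, the slope settles during mixing, and hours of exposure add nothing. The exponential has therefore vanished before the usable trace begins, leaving dP/dt = v∞. No preincubation is required.

Absorbance slope is proportional to rate, and the extinction coefficient and path length cancel in a ratio. Hence

fold activation = (slope after addition − blank slope)/(slope before addition − blank slope).

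The student should fit the two straight segments, measure an enzyme-free blank and use this ordinary ratio.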